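A label that can relocate is an unreliable witness to its source. In mice with fluorescent tumours, the fluorescent protein collects on resident cells of the draining lymph node. The node can then be scored as invaded without containing any cancer cells.

My other reading agrees. Under prolonged illumination, damaged mitochondria release dye, which goes on glowing in another compartment, so whole-cell brightness flatters a leaky dye. Both measurements count displaced signal as though it still belonged to the original structure.

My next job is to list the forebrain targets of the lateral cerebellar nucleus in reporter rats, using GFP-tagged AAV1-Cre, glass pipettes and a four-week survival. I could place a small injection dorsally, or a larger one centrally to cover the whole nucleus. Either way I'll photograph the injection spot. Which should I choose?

My list would assign every glowing cell to one origin. Escaped vector would be my leaked dye, and infected bystanders my lymph node residents, except that these would also label their own targets, adding false connections.

In mice, AAV1-Cre can reach parabrachial neurons from an apparently contained injection, probably along the superior cerebellar peduncle. I can only suspect this in rats, but I'll take the small dorsal injection and accept missing some targets. I'll image parabrachial nuclear GFP, the injection core and ventrolateral thalamus at identical settings, since core-like brightness would suggest direct infection. Substantially infected rats get excluded, and reuniens and amygdala stay unresolved until confirmed by retrograde tracing.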